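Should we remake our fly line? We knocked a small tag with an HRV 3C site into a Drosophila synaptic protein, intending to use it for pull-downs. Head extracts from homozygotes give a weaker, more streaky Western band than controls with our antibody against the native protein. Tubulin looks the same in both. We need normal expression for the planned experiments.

Band intensity reflects detectability as well as amount, and even a small tag can make a normally abundant protein look smeared and scarce. Before rebuilding, incubate native extracts of both genotypes with and without 3C protease. Confirm that the tag is fully removed and the control signal is unaffected. Blot all four conditions together, then divide mean knock-in signal by mean control signal, normalized to loading. Trust the cleaved ratio: about one suggests normal abundance, while a low value suggests real loss. Evidence across proteins is lacking, so confirm by staining brains.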